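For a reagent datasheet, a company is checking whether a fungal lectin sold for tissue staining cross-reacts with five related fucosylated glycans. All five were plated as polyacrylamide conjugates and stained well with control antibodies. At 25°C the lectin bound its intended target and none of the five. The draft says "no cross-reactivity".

**1. Retest all five on albumin beside polyacrylamide. Why does this come first?**

One carrier can conceal binding that another reveals, though how often is unknown. Antibody staining establishes presence without establishing access for the lectin.

**2. What else needs testing?**

Run both forms at 4°C and 25°C, subtracting bare-carrier signals, and test cells displaying these glycans against matched controls.

**3. When can the datasheet exclude a glycan?**

It can state "no detectable binding" when all four conditions are negative, controls work and the cells raise no contradiction.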